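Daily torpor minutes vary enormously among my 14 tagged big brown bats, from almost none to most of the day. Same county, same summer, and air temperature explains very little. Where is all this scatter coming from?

My best bet is sex and reproductive state. Pregnant and lactating females generally use shorter, shallower torpor, while males and nonreproductive or postlactating females can stay down most of the day. Roost conditions come next, because a bat clustered in a hot attic experiences something quite different from one alone in a rock crevice, and outside air temperature captures neither. Feeding also matters, with more torpor after wet or windy nights and in lean animals.

Some scatter may be measurement. Loose tags read cold, tags differ in calibration, and a warm roost can keep a torpid bat above a fixed cutoff. Gaps in reception also shrink daily totals.

To separate these, plot daily minutes by bat, labelled by sex, reproductive state and roost. Consistent differences between bats point to state, roost or tag, while swings shared on the same dates point to weather. A jump after a roost switch suggests microclimate. Check that each bat reads in the mid 30s just before emergence, and if those values differ but are clearly warm, rescore using a threshold about 3°C below each one's own. At cool sites, skin can still read cold at emergence, so that threshold would hide torpor. In that case, try each bat's 80th percentile of all readings minus 3°C. It's a rule of thumb, so check that the percentile falls among truly warm readings.

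Then model the proportion of recorded time spent torpid, with bat as a random effect and only two or three predictors. Put loggers in the roosts next time. If plenty of scatter remains, that is normal for this species and worth reporting.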